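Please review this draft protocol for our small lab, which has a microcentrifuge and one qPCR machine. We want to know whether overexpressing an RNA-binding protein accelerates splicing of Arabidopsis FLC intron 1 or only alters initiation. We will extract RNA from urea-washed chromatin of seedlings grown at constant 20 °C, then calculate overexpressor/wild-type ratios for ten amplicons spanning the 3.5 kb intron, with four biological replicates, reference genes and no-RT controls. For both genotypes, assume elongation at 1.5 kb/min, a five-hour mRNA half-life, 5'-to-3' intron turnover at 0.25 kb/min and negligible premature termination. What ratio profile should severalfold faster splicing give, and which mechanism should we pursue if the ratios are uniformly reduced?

At steady state, each amplicon's abundance equals the initiation rate multiplied by the time its sequence spends in the chromatin fraction. For a position x kb into the intron, that time comprises (3.5 − x)/1.5 minutes to finish transcribing the intron, a splicing delay T, and x/0.25 minutes for degradation to arrive. The total rises from T + 2.3 minutes at the 5' end to T + 14 at the 3' end.

Reduced initiation lowers every amplicon equally. By contrast, shortening an illustrative T from 6 to 2 minutes gives ratios rising from 0.52 to 0.80, while shortening it from 30 to 10 gives 0.38 to 0.55. Altered elongation and premature termination are excluded by assumption, and the no-RT controls cover genomic DNA.

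However, this calculation requires excised introns to remain on chromatin until degraded. The urea wash strips material that is not anchored by polymerase, which can include the excised introns responsible for the upward slope. If all are lost, the degradation term disappears, and the two examples become 0.52 falling to 0.33 and 0.38 falling to 0.33. Four replicates are unlikely to distinguish the latter from a flat line. If one sixth are retained, the elongation and degradation gradients cancel exactly. Since neither retention nor T is known, faster splicing could produce a uniform reduction.

Mature mRNA separates the mechanisms. With negligible premature termination and an unchanged half-life, its abundance follows initiation, whereas faster splicing only delivers the same number of transcripts sooner. Seedlings grown at constant temperature should be near steady state, so the five-hour half-life poses no difficulty.

Faster splicing should therefore give reduced ratios rising toward the 3' end only if excised introns are substantially retained, and a flat profile alone risks misidentifying the mechanism. The protocol should add a spliced FLC exon-junction assay on total RNA from the same homogenates. Initiation is the mechanism to pursue if that ratio falls as far as the intron ratios, and splicing if it remains near one.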